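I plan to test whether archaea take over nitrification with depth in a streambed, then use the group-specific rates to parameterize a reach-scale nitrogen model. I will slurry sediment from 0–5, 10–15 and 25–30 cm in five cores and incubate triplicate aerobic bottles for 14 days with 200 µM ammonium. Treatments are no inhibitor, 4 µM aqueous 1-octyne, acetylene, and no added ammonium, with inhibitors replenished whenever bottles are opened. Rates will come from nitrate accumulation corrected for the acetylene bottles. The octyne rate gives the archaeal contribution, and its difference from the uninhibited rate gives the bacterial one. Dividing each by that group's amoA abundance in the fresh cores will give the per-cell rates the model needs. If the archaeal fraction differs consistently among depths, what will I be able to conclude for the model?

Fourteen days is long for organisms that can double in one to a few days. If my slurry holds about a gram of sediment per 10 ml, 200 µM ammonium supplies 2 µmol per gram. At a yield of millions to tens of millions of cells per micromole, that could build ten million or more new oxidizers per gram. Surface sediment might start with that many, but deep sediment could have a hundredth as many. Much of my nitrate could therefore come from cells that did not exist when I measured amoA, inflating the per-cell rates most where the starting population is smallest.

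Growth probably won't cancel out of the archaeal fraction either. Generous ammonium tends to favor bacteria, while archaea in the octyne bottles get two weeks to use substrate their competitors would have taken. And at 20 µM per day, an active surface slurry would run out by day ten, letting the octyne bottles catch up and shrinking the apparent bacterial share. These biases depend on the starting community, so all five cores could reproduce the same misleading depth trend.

That growth could be useful, though, because it tests something I have only assumed: that 4 µM octyne silences bacteria at every depth. Sediment might sorb the compound or harbor less sensitive strains, and topping it up guarantees nothing about either. Any bacteria still working would be counted as archaea. Where the true archaeal share is small, modest escape could supply most of the signal, and unequal escape could supply the whole trend.

Fully blocked bacteria should not multiply, provided ammonia is their energy source. So I will keep the fourteen days, follow nitrate through time, and count both groups' amoA before and after each treatment in each sediment. A bacterial increase under octyne beyond that under acetylene would invalidate simple subtraction there. I would then fit the treatments together, allowing for growth and substrate exhaustion, with the degree of inhibition as an unknown.

Without that evidence, I will report the result as octyne-resistant nitrification that may include bacteria. It would bound archaeal activity from above, but establish neither a takeover nor per-cell rates.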